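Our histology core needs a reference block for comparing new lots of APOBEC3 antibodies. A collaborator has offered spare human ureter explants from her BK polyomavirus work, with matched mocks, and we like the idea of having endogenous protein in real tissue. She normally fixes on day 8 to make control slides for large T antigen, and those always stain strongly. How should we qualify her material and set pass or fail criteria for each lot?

Ask her to keep your pieces until about day 21. A good control for viral antigen can be nearly blank for APOBEC3, even at day 14, so her usual blocks could make you reject sound antibodies. In intact urothelium, the protein becomes detectable late, when damaged infected cells are being shed from the surface.

Qualify each block by finding nuclear inclusions, nuclear dissolution and extruding VP1-positive cells with preserved epithelium alongside. Then co-label VP1 with a trusted APOBEC3 lot, running an independent positive control. Do this for every donor, because the timing is approximate and the evidence behind it is limited.

Compare old and new lots on adjacent sections through the same foci. Pass a lot that reproduces the trusted pattern, assessing infected cells, bordering cells, remote cells and mock separately. Most staining should fall in the virus-negative bordering cells, so do not require overlap with VP1. Recheck as you cut deeper, since foci run out. This tests consistency between lots, but cannot establish which APOBEC3 family member an antibody recognises.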